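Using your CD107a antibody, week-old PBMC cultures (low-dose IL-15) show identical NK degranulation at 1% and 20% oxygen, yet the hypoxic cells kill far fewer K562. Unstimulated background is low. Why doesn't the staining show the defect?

A week is probably too late for CD107a to show it. In PBMCs with low-dose IL-15, hypoxia tends to lower degranulation against K562 around day 3, but the gap can close by day 7 while killing stays impaired. Keep killing as your day 7 readout, and try day 3 alongside it for CD107a.

CD107a reports that granules have fused with the cell surface, but not what they contained. Most likely, your hypoxic NK cells are degranulating normally with less granzyme B, and possibly less perforin. Your low background and measurable response suggest the staining is working.

Stain unstimulated cells from both cultures for intracellular granzyme B and perforin, gating on live CD3-negative, CD56-positive cells. Compare median fluorescence, because nearly all may remain positive despite carrying much less.

In the same tube, count the viable NK cells. A week at 1% oxygen can reduce their expansion or survival, so equal PBMC inputs may contain fewer effectors, which the CD107a percentage would miss. If so, repeat with matched NK numbers at ratios of about 5:1, 2.5:1 and 1:1.

If the killing assay itself runs at 1% oxygen, the targets may also be more resistant. Test both effector cultures at both oxygen levels for four hours, each with target-only controls. A defect that follows the culture points to the NK cells, while one that follows assay oxygen suggests target resistance or an acute effect on killing.

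Should those checks all look normal, consider reduced serial killing, since a cell scores positive whether it attacks one target or five. CD107a intensity can offer a hint, but live imaging is the direct test.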